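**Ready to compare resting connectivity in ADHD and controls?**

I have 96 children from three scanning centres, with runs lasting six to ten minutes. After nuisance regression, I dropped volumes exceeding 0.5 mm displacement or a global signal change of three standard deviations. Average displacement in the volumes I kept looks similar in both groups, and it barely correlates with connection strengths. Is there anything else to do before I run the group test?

**Accepted answer**

Test your connections against how many volumes each child lost and the proportion each kept. Your displacement average excludes the biggest movements and doesn't count deleted volumes, including those dropped for signal jumps. It can look fine while connectivity still depends on data loss.

1. Within each centre, correlate every connection across children with scrubbed count, proportion retained and mean displacement.
2. Permute each measure among those children to get its null distribution of correlations.
3. Calculate the area shared by the observed and null densities. Aim above 95% for all three.

If one fails, revisit denoising and look at individual scans. Exclude corrupted images, unfixable normalisation failures and extreme outliers, meaning retention below Q1 − 3 × IQR or motion above Q3 + 3 × IQR (Q1 and Q3 are your quartiles, and IQR is their difference). Base data-loss exclusions on proportion, since counts would penalise your ten-minute runs.

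Then rerun everything, and report overlaps before and after exclusions. Finalise this before testing diagnosis. The cutoff is only a convention, and passing doesn't clear each individual connection.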